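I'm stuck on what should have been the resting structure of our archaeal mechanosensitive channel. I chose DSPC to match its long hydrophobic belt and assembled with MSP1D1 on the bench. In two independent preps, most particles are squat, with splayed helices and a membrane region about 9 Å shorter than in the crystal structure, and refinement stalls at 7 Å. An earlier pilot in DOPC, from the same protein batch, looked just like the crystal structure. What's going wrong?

The DSPC has probably trapped your channel in expanded states. Despite its long chains, DSPC assembled far below its 55 °C melting point can favor flattened conformations in nanodiscs, as it does for E. coli MscL. Too few lipids may be stretching over the area fixed by the scaffold, creating a thin bilayer under tension. The mechanism is unproven and your channel may differ, but a mixture of expanded states would also explain the stalled refinement.

For the resting structure, go back to DOPC, since your pilot already worked. If you need a thicker bilayer, use di-20:1 or di-22:1 PC, both fluid at room temperature. The latter melts near 13 °C, so keep it around 20 °C through SEC and blotting. Assembling DSPC at 55 to 60 °C is possible if both proteins tolerate it, but may not prevent expansion.

A tight scaffold may contribute, because MSP1D1 encloses only about 8 nm of bilayer. If that leaves fewer than two lipid layers around your channel, try MSP1E3D1 or MSP2N2 and titrate the lipid ratio again.

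Compare SEC profiles and phosphate content per disc with the DSPC prep, then screen and collect on whichever fluid lipid gives sharper, full height classes.

Keep the DSPC data, since you may have a gating intermediate. Reclassify without symmetry, looking for intact channels with wider pores, and check for expansion against DOPC by DEER or hydrogen-deuterium exchange before collecting more. Don't call it open without functional evidence.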